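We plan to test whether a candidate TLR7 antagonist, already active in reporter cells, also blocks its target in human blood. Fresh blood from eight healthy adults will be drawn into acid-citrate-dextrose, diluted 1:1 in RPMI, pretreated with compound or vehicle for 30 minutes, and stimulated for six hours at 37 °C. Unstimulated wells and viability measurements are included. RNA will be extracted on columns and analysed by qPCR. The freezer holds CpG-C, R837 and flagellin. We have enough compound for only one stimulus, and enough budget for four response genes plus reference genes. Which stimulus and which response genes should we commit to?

With one stimulus, you need something that signals through the receptor your compound is meant to block. CpG-C acts through TLR9 and flagellin through TLR5, so those would tell you about selectivity. R837, or imiquimod, is your TLR7 agonist, and the question becomes whether it will give a readable response in this preparation.

In blood, TLR7 activation prompts plasmacytoid dendritic cells to release type I interferon. Those cells are rare, so interferon transcripts themselves can be low and erratic. However, the secreted protein switches on genes in many surrounding leukocytes, and six hours should allow that amplification. Inflammatory transcripts such as TNF or IL1B are less attractive, because R837 induces them relatively weakly and handling can raise them.

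The anticoagulant deserves a thought, since citrate lowers free calcium and acidifies the sample. But TLR7 signalling doesn't depend strongly on extracellular calcium, and the RPMI adds buffering, so I wouldn't change tubes. Citrate also spares you heparin's inhibition of PCR, and abundant globin RNA is little obstacle to targeted assays.

R837 has some effects outside TLR7, including inflammasome activation at high concentrations, but these are unlikely to drive an interferon signature at a moderate dose. Donor baselines will vary, which your paired vehicle and unstimulated wells handle, while viability measurements should expose suppression caused by cell death. Plasma binding might weaken your compound, but that is part of what a blood experiment should reveal.

I would commit to R837 and measure IFIT1, MX1, RSAD2 and ISG15, combining them into one score and comparing compound with vehicle within each donor. Before spending any antagonist, run a short R837 titration in this same citrated blood and choose a dose giving clear but submaximal induction, since a saturated response could hide partial blockade. I am quite confident in this choice of stimulus and genes. Suppression would support TLR7 blockade in blood when taken with your reporter data, although it would not by itself establish selectivity over other steps in the interferon pathway.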